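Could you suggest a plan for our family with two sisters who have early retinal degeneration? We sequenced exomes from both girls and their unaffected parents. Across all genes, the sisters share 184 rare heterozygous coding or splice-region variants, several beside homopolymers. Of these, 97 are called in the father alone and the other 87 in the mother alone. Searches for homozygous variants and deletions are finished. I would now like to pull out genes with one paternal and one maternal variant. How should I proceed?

Use the filter you describe. It loses a true pair when the children have an allele that the caller overlooked in the transmitting parent, often beside a repeat. Such an allele appears as shared by the siblings but called in neither parent, and it calls for a look at the parental reads. Your 97 and 87 account for all 184 variants, so there is no unassigned allele for the filter to drop.

Group the variants by gene, and keep each gene with at least one from the father and one from the mother. Include genes with no known link to the retina. Pairs that come wholly from one parent are expected to lie on the same chromosome copy and can be set aside.

Rank the remaining pairs by population frequency, predicted consequence and fit with the sisters' disease. Confirm the best candidates and their segregation by Sanger sequencing in all four people. If a candidate may alter splicing, test RNA from a tissue that expresses the gene.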